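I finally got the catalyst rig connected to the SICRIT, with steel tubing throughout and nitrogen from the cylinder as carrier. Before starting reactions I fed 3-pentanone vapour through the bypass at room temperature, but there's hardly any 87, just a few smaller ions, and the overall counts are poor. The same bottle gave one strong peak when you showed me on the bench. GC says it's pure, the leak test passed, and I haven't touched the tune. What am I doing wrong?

My best bet is that your carrier is too dry. On the bench, the source drew in room air, whose moisture forms the protonated water clusters that gently turn 3-pentanone into m/z 87. With cylinder nitrogen and leak-tight steel, there is very little water, so counts fall and a much stronger proton donor at m/z 29, probably N₂H⁺, can take over. Nitrogen holds a proton so weakly that passing it to a small ketone releases enough energy to break up nearly all the 87. The full scan then resembles MS/MS of 87, even with no collision energy.

Work through it in this order:

1. Add water. Pass a separate nitrogen stream through a bubbler of pure water at room temperature and tee it in just before the source, initially making it about three quarters of the total flow. Keep the pentanone feed and total flow constant, and allow about ten minutes to settle. If 87 climbs and the small ions shrink, you have your answer. If your MS scans low enough, check a blank too: 29 with 30 and 32 indicates dry gas, while water clusters at 37 and 55 indicate humid gas.

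2. Check the flow. The MS pulls gas through the SICRIT, often around a litre per minute, and a sealed rig supplying less lowers the source pressure and changes the discharge. Measure the draw, supply about 20% more, and vent the excess to extraction through an open tee.

3. Check delivery if the counts are still low. New tubing can adsorb vapour, so warm it to 60 to 80 °C and let the signal level off. Aim for around 1 ppm, and dilute further if the dimer at 173 dominates.

For a quick test before building anything, let the source draw some room air through a tee while the rig keeps feeding pentanone. Recovery of 87 points to moisture or flow, and comparing wet and dry nitrogen at equal flow separates them. If nothing helps, disconnect the rig and repeat the bench test. Failure there means checking the source seating and inlet cleanliness.

For the reactions, keep the humidifier downstream of the catalyst so it can't alter your chemistry, and calibrate at that humidity. The steady water supply also reduces sensitivity swings when the reaction makes water of its own.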